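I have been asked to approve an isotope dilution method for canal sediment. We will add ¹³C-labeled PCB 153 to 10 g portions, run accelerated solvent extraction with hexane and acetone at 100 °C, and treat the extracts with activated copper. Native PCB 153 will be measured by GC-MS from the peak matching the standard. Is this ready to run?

Elemental sulfur is the familiar nuisance in such mud, but the copper takes care of that.

What makes me pause is that the samples get a harsh treatment which the calibrants skip. If that converts some analyte into a related compound, counting only the familiar peak misses part of it. This happens to 6'-OH-BDE 100, whose native and labeled forms both yield an earlier LC peak that must be added to the parent in each channel.

However, conversion needs a molecule that can react under the conditions. Mine is a chlorinated biphenyl with no hydroxyl or ether group, inert enough to survive cleanup with concentrated sulfuric acid. Neutral solvents at 100 °C will leave it intact, and adding neighbouring peaks would only count other compounds.

I will approve the plan as written, integrate the single PCB 153 peak in each channel, and calculate concentrations from their ratio.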